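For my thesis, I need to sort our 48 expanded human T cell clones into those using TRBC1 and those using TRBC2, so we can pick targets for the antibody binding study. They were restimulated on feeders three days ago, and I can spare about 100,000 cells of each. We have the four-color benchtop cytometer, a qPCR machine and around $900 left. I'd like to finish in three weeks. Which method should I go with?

Use flow cytometry, co-staining with the anti-TRBC1 antibody JOVI-1 and an anti-TRBC2 antibody. At a few hundred dollars each, they should fit your budget, and they measure the surface protein your binding study depends on. With JOVI-1 alone, dim or negative clones can be misassigned.

1. Order direct conjugates now and stain 10 to 14 days after restimulation, when surface TCR has recovered and most feeders have gone.
2. Titrate on healthy PBMCs with CD3 and a viability dye. Some CD3 antibodies interfere, so compare staining with and without yours.
3. Check for two distinct T cell clusters, roughly 40% TRBC1 and 60% TRBC2, with only a few percent double negatives. Some anti-TRBC2 antibodies, including SAM.2, can miss positive cells, though performance varies between labs, so test yours first.
4. Stain 50,000 cells per clone in 50 µL in a V-bottom plate for 25 minutes at 4°C. Wash twice and collect 5,000 live T cells, including PBMC and fluorescence-minus-one controls.
5. Assign clones that are uniformly positive for one chain and negative for the other. Retest CD3-dim or double-negative clones in week three, after more rest. Two populations suggest a mixed culture or lingering feeders.

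If the TRBC2 antibody separates poorly or is too expensive, call rested, CD3-bright, clearly JOVI-1-negative αβ clones provisionally TRBC2, provided your PBMCs give two clean JOVI-1 peaks.

Freeze the other 50,000 cells in RNA lysis buffer on staining day. You can then use TRBC1- and TRBC2-specific qPCR for ambiguous or provisional clones. The transcripts are very similar, so validate specificity first, using Jurkat as a TRBC1 control.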